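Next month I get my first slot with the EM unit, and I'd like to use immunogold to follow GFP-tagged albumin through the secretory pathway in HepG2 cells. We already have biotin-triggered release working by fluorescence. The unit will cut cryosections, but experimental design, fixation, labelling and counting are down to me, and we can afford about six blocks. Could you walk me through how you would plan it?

I'd run one time course for Tokuyasu labelling, with two blocks reserved for controls.

1. Choose times by fluorescence. Start with untagged cells, no biotin, and roughly 10, 20, 30 and 60 minutes after 40 µM biotin. Use one 10 cm dish per block, ideally stably expressing, since positive cells are hard to find in sections.

2. Test your anti-GFP now by immunofluorescence after the EM fixative. Anti-albumin would also detect endogenous protein.

3. Fix in 2% formaldehyde with 0.2% glutaraldehyde in 0.1 M phosphate buffer for two hours. If that kills labelling, use 4% formaldehyde alone, accepting poorer membranes. Fix a matching coverslip to confirm release before sectioning.

4. Scrape, embed in 12% gelatin and infiltrate small cubes with 2.3 M sucrose overnight at 4°C, ready for freezing.

5. Quench sections with glycine, block with 1% BSA, then apply rabbit anti-GFP for an hour and 10 nm protein A gold for 20 minutes. Contrast with uranyl acetate in methylcellulose. Titrate on the two control blocks first.

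6. Sample about 20 cells per block systematically and blind, counting at least 200 particles per expressing sample across two or three grids. Report percentages over ER, each Golgi cisterna, the tubulovesicular trans-Golgi network (TGN) and carriers, checking background against untagged cells. Orient stacks by co-labelling GM130 with 5 nm gold. Fluorescence can blur cis and TGN pools into one trans peak, though this may not hold in HepG2, so check it against your counts.

One block per condition is descriptive, so replicate the kinetics by fluorescence. Keep the blocks in liquid nitrogen, as they can be recut if labelling fails.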